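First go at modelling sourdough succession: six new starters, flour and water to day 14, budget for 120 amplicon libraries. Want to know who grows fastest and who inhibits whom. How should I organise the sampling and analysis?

I'd sequence 16S from all six starters on day 0 and daily just before feeding, which takes 90 libraries. Spend 24 more on three starters at 2, 4, 8 and 12 hours after feeding on days 3 and 10, because daily samples miss the fast growth. Keep six for flour, blanks and a mock community.

Use one flour batch, hold at 25 °C and feed 1:2:2 starter, flour and water by weight every 24 hours. Record pH and freeze spare weighed aliquots each time.

Above all, measure absolute abundance, since proportions alone can't give growth rates. Run bacterial and fungal qPCR on every sample, correcting the 16S totals for wheat chloroplast and mitochondrial reads, which can dominate early. If yeast identities matter, sequence both 16S and ITS at nine time points instead, accepting weaker rate estimates.

Estimate growth from slopes of log abundance within feeding cycles. Then fit a ridge-penalised generalised Lotka-Volterra model to five to eight dominant taxa plus total yeast, treating each feed as a fivefold dilution. Leave out one starter at a time to test predictions and see which interactions keep their sign.

Treat those interactions as leads, because much apparent inhibition will be acidification. Save isolates as you go, then test the strongest pairs alone, together and in spent medium with and without neutralisation.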